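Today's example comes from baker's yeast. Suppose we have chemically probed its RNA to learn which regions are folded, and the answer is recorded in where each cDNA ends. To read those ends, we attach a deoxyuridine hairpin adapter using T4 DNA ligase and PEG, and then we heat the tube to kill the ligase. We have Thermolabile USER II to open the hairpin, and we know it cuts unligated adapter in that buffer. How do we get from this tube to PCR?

Clean the ligation on a column first, one that holds short single strands. Only then digest, in fresh CutSmart buffer at 37°C for 15 minutes, and clean up once more. Why accept losing a tenth of your sample? If you pipette USER II straight into that heated mixture, about nine tenths of your ligated molecules stay closed and amplify poorly, however well free adapter was cut. We don't know exactly why, but purifying first gives you roughly eightfold more opened template. And when you order the adapter, put the uracil in the stem, where it cuts better than in the loop.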